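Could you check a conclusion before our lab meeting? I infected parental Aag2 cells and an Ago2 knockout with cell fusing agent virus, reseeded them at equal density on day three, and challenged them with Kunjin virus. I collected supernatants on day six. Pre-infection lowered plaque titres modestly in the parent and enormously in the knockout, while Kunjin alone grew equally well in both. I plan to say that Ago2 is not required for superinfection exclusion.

Hold that claim until you know the knockouts were healthy on day six. Without RNA interference, a normally harmless virus can badly damage cells, and dying cells make little Kunjin. That could conceal a complete loss of normal exclusion. Equal seeding misses damage that develops later, and your Kunjin-only wells never met the first virus.

1. Repeat your schedule in both lines with the first virus alone, alongside mocks.
2. Photograph the cells and run MTT assays at challenge and harvest. Within each line, calculate viability as 100 × infected signal / mock signal.
3. Beside it, report exclusion as log10(Kunjin-only titre / pre-infected titre), flagging titres near the detection limit.
4. Add an unrelated challenger. Suppression confined to damaged cultures suggests a nonspecific effect.
5. Try persistently infected cultures that have regained normal growth, although the knockout may not survive passaging.

If both lines stay comparably healthy, your conclusion becomes defensible. If the knockout suffers more, Ago2's role remains unresolved. At the meeting, present cell damage as the leading untested explanation.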